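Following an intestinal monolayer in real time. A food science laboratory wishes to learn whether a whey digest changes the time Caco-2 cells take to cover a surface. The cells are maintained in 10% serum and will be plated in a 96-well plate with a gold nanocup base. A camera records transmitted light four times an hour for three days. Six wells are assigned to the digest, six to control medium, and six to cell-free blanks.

Two choices largely determine signal quality: the coating and the inoculum. Treat wells, including blanks, with 50 µL of 100 µg/mL polyethyleneimine for two hours at 37°C, wash away the toxic excess twice with sterile water, and seed 20,000 cells after recording a baseline in medium. Nanocups sense only nearby material, and this film generally attaches Caco-2 better than bare gold with serum, poly-L-lysine or collagen IV. Seeding half as many cells tends to leave the signal sparse. Because findings vary among laboratories, confirm the advantage with uncoated wells under both treatments.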